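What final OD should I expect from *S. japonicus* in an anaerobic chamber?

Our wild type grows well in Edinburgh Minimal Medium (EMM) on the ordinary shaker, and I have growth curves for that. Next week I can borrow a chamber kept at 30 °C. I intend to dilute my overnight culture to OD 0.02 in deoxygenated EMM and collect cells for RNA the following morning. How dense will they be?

You need a pilot to get that number. This yeast grows anaerobically without added sterols and can roughly match its aerobic rate in EMM at 37 °C. However, failure in EMM has also been reported, without supporting data. Nobody knows why laboratories differ, so don't assume that warming the chamber settles it.

Grow aerobic overnights in EMM and in yeast extract with supplements (YES). In the chamber, preculture each in the same medium, purged of oxygen, to the end of exponential phase. Only then inoculate your measurement flasks, because lipids made in air can support a few misleading divisions. Run aerobic flasks alongside, plus anaerobic *S. pombe*, whose sustained growth would suggest oxygen contamination.

If aerobic EMM and anaerobic YES support growth but anaerobic EMM doesn't, switch to YES. Buffered, supplemented yeast nitrogen base is a tested defined alternative.

Record the lag and plateau, and take μ as the slope of ln(OD) against time during exponential growth. For a target within that phase, harvest at lag + ln(target OD/0.02)/μ.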